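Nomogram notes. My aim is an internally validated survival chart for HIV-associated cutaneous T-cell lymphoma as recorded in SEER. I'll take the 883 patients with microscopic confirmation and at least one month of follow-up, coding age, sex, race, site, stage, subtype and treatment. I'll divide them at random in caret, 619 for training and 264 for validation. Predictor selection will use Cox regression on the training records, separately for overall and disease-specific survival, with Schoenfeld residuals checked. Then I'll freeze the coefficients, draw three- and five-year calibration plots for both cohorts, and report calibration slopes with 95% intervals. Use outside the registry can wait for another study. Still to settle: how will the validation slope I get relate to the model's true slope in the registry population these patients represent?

Split-sample validation relies on the held-out patients coming from the target population and playing no part in building the model. Your plan meets both conditions: the split is random, selection uses only training records, and the coefficients are frozen. Keep any choices about cut-points or merged categories within the training set too.

One possible objection is that the two cohorts are too alike, sharing SEER's coding quirks and its way of identifying HIV-associated cases. That would matter for a claim about other clinics. Your target is the registry population meeting these same criteria, so the resemblance is what you need.

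Overfitting is real, since selecting among several multilevel predictors tends to exaggerate coefficients. However, it lowers the frozen model's true slope, and the validation set measures that reduction fairly. The training slope, obtained by regressing survival on the fitted linear predictor, will be 1 by construction and offers no evidence of calibration.

The main limitation is precision, which depends on deaths. The slope's standard error is roughly one divided by the product of the linear predictor's standard deviation and the square root of the event count. If your 264 patients contribute 100 deaths and that standard deviation is 0.8, the error is about 0.125, giving a 95% interval of roughly ±0.25. With 50 disease-specific deaths, it would be nearer ±0.35. These are illustrative figures, but they suggest that you will detect gross miscalibration more readily than mild overfitting.

Your validation slope will be an approximately unbiased estimate of the frozen model's true slope in that registry population, about as likely to fall above it as below, with the interval covering it about 95% of the time. The true slope will probably be somewhat below 1, although your estimate could exceed 1 by chance. Reporting it with its interval and event count supports the internal validation you intend.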